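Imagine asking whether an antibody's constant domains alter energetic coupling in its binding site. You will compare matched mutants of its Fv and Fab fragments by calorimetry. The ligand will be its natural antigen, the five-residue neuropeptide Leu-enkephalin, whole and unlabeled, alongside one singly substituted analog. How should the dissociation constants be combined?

Binding free energy is RT ln Kd. Independent substitutions add their effects, so the departure from additivity is

C = RT ln[Kd(double) × Kd(original) / (Kd(antibody mutant) × Kd(analog))].

A truncated, labeled ligand would call for a second length, since PDZ3 coupling maps change when dansylated CRIPT is natively extended. Here enkephalin is the entire natural ligand and carries no dye, leaving no residues to restore or label to move.

Use this one length. Calculate C(Fab) − C(Fv), propagate replicate errors, and attribute convincing differences to the constant domains for this antigen.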